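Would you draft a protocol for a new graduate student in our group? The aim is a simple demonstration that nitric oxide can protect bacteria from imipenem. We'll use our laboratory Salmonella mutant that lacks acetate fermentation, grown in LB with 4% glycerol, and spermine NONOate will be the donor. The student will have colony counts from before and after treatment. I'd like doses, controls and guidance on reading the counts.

Your LB plan is suitable. Rich broth can mislead with wild-type Salmonella, where a dose of NO that barely protects in broth rescues most cells in minimal glucose medium. A broth negative with such a strain calls for testing in both. Your strain lacks acetate fermentation, however, and NO fully protects such Salmonella in rich broth. As you only want to demonstrate protection, one medium will do.

Have the student follow these steps.

1. Grow the mutant in LB with 4% glycerol to an OD600 of about 0.6. Don't treat an overnight culture directly, because imipenem barely kills stationary-phase Salmonella.
2. Dilute about 50-fold into the same broth.
3. Prepare an untreated tube, one with 750 µM spermine NONOate, one with 12.5 µg/ml imipenem, and one with both.
4. Prepare two more with 50 µM CCCP, one of them also containing imipenem. This uncoupler protects Salmonella in rich broth and serves as the positive control.
5. Plate serial dilutions just before adding the compounds and again after 2.5 hours.
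6. Divide each final viable count by its starting count. Compare the fraction surviving imipenem plus donor with the fraction surviving imipenem alone, and repeat with independent cultures.

Read the controls first. If imipenem doesn't kill, or CCCP gives no protection, sort out the assay, beginning with the growth phase and the stocks. If the donor kills by itself, reduce its concentration. If CCCP protects and the donor doesn't, check that the donor is delivering NO.

Expect heavy killing with imipenem alone and clear rescue when the donor is present. That shows protection, though the counts won't establish its mechanism. Go ahead in your usual broth, and have the student report the result for this mutant in LB with 4% glycerol.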